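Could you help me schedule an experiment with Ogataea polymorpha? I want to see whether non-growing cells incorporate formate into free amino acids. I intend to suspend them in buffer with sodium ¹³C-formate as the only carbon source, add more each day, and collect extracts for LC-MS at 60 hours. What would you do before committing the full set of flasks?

Test that endpoint first. Dense, resting Komagataella phaffii on formate loses free-metabolite label between days one and three despite refeeding, and your yeast might too. Run duplicates with unlabelled controls, sampling at 24 and 60 hours, each 2 hours after feeding. Compare serine, glycine and aspartate, since methionine can conceal losses. If both times resemble controls, you have no answer yet, so sample earlier. If clear labelling persists or increases, keep 60 hours and every pilot feed. If it falls beyond replicate scatter and measurement error, collect at 24 hours.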